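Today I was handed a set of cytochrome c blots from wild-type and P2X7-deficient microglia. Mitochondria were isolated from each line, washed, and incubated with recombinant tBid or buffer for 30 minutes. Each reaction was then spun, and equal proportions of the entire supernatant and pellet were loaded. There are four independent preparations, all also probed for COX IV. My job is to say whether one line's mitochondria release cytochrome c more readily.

I first need to know whether released protein could have gone anywhere that was not sampled. With intact microglia treated for many hours, it could, because they appear to shed cytochrome c in microvesicles, with loading that depends on P2X7. Discarding their medium can then distort a comparison between genotypes.

These mitochondria, though, were isolated before they met tBid. There were no cells in the tubes to package and export anything, and the supernatant and pellet together represent the whole reaction. The ordinary calculation is right.

I will confirm that the bands are within the linear range and that COX IV stayed in the pellets. Then I will calculate percentage release as 100 × S/(S + P), with S and P being the supernatant and pellet signals. Subtracting the matching buffer control will remove leakage caused by handling. Finally, I will take the difference between lines within each experiment and report its mean and confidence interval across the four preparations. The blots in hand are all I need.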